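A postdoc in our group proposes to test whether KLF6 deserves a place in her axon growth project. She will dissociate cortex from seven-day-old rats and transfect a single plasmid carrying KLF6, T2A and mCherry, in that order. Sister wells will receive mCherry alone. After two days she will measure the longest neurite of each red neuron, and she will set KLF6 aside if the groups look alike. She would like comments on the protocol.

The change that matters most is to take the reporter off KLF6. In these neurons, untagged KLF6 increases neurite length by about a third, whereas her construct has a weaker effect and can look inactive. She should plan on most of the benefit disappearing, though that figure is based on limited evidence. Her stopping rule could easily discard a working gene.

It is not known whether the cells end up with less KLF6 or with protein that works less well. Red fluorescence does not demonstrate full activity, so it would not make a negative result trustworthy.

I recommend this protocol.

1. Express wildtype KLF6 with no tag. A CMV vector is suitable, and a VP16 domain is unnecessary.
2. Mix one part EGFP plasmid with four parts KLF6 plasmid. Reported co-expression at this ratio exceeds 90%.
3. Give control wells the same mixture with EBFP replacing KLF6, keeping the backbone and total DNA identical.
4. Keep the seven-day-old animals, since the gain is clear at that age and not at day 3. Culture for two to three days.
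5. Immunostain to verify that green neurons in the test wells have elevated KLF6.
6. Trace green neurons in both groups and compare their lengths.

If later work requires a single plasmid, she should run the linked construct alongside the untagged gene and the inert control, marking cells as she would in real use. She should compare the two KLF6 forms directly, and keep the linked one only if it outperforms the control and matches the untagged one with adequate precision. If neither outperforms the control, she has learned nothing about the linkage and should examine expression and the assay.

For the present question, she should decide whether to keep KLF6 using the untagged gene.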